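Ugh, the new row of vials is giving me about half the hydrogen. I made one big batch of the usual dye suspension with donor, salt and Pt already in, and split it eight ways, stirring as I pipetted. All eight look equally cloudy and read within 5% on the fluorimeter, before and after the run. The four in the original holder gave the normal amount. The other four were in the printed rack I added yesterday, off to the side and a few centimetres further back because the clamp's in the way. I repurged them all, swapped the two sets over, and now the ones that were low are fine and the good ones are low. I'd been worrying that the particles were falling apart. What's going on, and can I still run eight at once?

The new rack is almost certainly getting less light. The low yield followed the position when you swapped the vials, and the low ones recovered, so your particles are fine. A few centimetres is plenty: for a small source, moving from 10 to 14 cm roughly halves the intensity. Being off to the side costs more, and the clamp or rack walls may cast shadows too.

You can still run eight at once:

- Move the clamp and put all eight at the same distance and height, in a tight arc within the beam or a ring around a central source. Use one holder design with open windows.
- Check each position with a power meter or ferrioxalate actinometry, aiming for agreement within about 10%. If the beam is too narrow, move the lamp back or add a diffuser, accepting a lower rate.
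- Confirm with one split batch in all eight positions. If a gap persists with matched light, check stirring and temperature, since vials near the plate's edge often stir poorly.

If you can't rearrange things, treat the racks as separate experiments, each with its own reference vial. Don't simply double the low numbers, as hydrogen needn't scale linearly with light. Once the layout works, tape down the lamp and racks and log each vial's position.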